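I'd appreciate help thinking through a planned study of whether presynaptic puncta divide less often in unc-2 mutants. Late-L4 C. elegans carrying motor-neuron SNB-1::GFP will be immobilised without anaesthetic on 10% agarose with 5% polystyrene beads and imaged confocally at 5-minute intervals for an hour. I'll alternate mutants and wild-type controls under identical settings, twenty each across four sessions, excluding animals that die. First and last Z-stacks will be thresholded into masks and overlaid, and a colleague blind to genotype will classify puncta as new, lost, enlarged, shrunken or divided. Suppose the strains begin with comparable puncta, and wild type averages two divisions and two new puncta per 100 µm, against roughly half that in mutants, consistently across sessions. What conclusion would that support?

Your masks report where SNB-1::GFP, mostly on synaptic vesicles, exceeds a threshold, so it is worth asking what could halve the counts if both strains really behaved alike.

Bleaching could make a punctum seem to divide by dropping the dim bridge between two lobes below threshold. To explain your result, though, it would have to do so about twice as often in wild type. With comparable starting puncta and the same thirteen stacks, there is little reason for that. Fading also mainly produces shrunken and lost puncta, so it would not readily explain the extra new ones in wild type.

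Movement could differ by genotype, since unc-2 animals are sluggish and you are using no anaesthetic. About one extra false division per 100 µm would be enough to matter. However, stiff agarose with beads generally holds L4 bodies well, and a shift or roll tends to displace neighbouring puncta together, giving matched losses and gains. That looks different from one punctum separating between stationary neighbours. I think movement is unlikely to explain the whole difference, and your intermediate frames let you confirm that scored splits develop locally and persist.

The result would support your proposed reading: late-L4 unc-2 mutants show about half as many punctum divisions and new puncta over an hour, suggesting that UNC-2 calcium channel function promotes this presynaptic remodelling. Describe the counts as net changes in vesicle clusters, because comparing endpoints misses events that reverse. Showing that the products are functional synapses, or that UNC-2 acts within these motor neurons, would take further work, starting with an active-zone marker and cell-specific rescue.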